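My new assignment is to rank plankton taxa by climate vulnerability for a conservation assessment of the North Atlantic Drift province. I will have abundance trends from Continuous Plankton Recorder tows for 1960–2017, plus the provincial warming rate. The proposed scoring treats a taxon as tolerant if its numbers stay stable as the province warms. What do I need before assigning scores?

These counts exist only where commercial ships happened to sail. In this province, temperatures at those places can stay flat or drop while the region warms, even allowing for latitude and month. I could end up awarding tolerance for warming the samples never showed.

I'll regress HadISST temperature on month (as a factor), latitude and year twice, once for sampled cell-months and once for the entire provincial grid, then compare the year slopes and their 95% intervals. I expect them to differ. If so, I'll list the abundance trends as applying to the samples and assign no provincial tolerance scores from them.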